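Would you put a fluorescent worm into nearly boiling water? It sounds ruinous, but a brief dip removes most of a nematode's natural gut glow, for reasons nobody knows, while reporters anchored in membranes generally stay bright and in place.

Would you apply antibodies to tissue already digested with protease? Microscopists do so before swelling insect brain slices in a gel, and the image can improve substantially. Perhaps some binding sites survive, or perhaps scraps of the first antibody catch fresh label. Either way, both methods work on what a destructive treatment leaves behind.

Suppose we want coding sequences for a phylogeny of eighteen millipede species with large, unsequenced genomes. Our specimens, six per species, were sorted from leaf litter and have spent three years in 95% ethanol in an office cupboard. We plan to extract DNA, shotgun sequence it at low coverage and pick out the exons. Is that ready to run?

Notice that the storage history seems to have chosen our method for us. When people assume that a treatment erases a signal, they pay for a detour without asking how little the measurement needs. The cupboard is our hot water or protease, and stretches of RNA long enough to overlap would be our survivors. By ignoring them, we may spend most reads on noncoding DNA and get genes split across contigs.

So I would wait. Spiders stored this way for years can give transcriptomes with roughly 90% of the expected BUSCO genes and thousands of shared orthologs, probably because dehydration slows decay. For millipedes that is only a reason to test. Keep vouchers, then blot a few animals and grind them whole over liquid nitrogen. Extract in 900 µl TRIzol with 8 µl glycogen, more for big bodies, and sequence amplified cDNA. If recovery approaches the spider figure, continue with RNA. Reserve DNA for species that repeatedly fail.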